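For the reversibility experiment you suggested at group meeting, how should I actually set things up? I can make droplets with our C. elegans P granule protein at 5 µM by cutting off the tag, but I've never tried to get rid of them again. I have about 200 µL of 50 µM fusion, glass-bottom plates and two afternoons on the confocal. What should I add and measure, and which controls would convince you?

Dissolve the droplets with salt, then lower it to bring them back. Each 20 µL reaction takes only 2 µL of stock.

1. On the first afternoon, form droplets in PEG- or BSA-passivated wells, confirm cleavage by gel, and find the lowest NaCl concentration that clears them, trying 200 to 500 mM from a 4 M stock. If they persist, try 50 to 750 mM pH-adjusted arginine on fresh droplets before calling them irreversible, since it dissolves some condensates that resist salt.
2. On the second, form droplets at 15 µM, dissolve them, then dilute threefold with salt-free buffer. Compare with fresh 5 µM droplets in an identical final buffer.
3. Image before, during and after, measuring droplet area fraction at fixed settings. Repeat with hour-old droplets, since ageing can reduce reversibility.

Include uncleaved fusion, protease alone and an equal-volume buffer addition. I'd be convinced by clearing within minutes and the return of round, fusing droplets in three replicates.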